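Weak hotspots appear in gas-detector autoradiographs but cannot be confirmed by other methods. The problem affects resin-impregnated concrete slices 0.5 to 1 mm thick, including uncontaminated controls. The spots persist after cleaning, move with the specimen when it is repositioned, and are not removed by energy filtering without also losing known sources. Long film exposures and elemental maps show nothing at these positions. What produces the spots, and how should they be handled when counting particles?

The spots are most likely electrical artifacts from air pockets. The specimen sits in the detector's electric field, and in slices thicker than about 100 µm, pores and resin bubbles can give weak false signals, probably through charge buildup and discharge. These defects travel with the specimen, survive cleaning and give pulses that overlap real ones. Natural uranium, thorium or potassium minerals in the aggregate are the main alternative and would also occur in controls, but should generally show on sufficiently exposed film.

The quickest check uses the event times, if your detector records them. Split a run, ideally a day or longer, into about 25 equal bins and plot each spot's counts, keeping the early hours. Long-lived sources are steady within Poisson noise, air pockets tend to rise for several hours and then level off, and dust or electronic discharges tend to fade. Either artifact can be erratic, and a flat profile with few counts is inconclusive.

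Next overlay the spots on an optical or backscattered electron image and look for voids. A rising signal over one strongly suggests an artifact. Then thin a control and rerun it beside a known source. The false spots should largely disappear while the source confirms unchanged sensitivity.

The best remedy is in the preparation. Dry the concrete thoroughly, vacuum impregnate it with degassed, low viscosity resin, and refill any pores opened by cutting. Polish to below 100 µm, ideally about 30 µm, ensure good electrical contact with the holder, and allow a full gas purge. Image valuable specimens before thinning, since grinding removes real particles too.

For existing thick slices, check every spot's time profile, including bright ones, and confirm doubtful spots on film or a phosphor screen. Check that the exposure reveals a known source of similar count rate, otherwise a negative result means little. Elemental maps can also miss real sources. Energy filtering is unsuitable, and repositioning only excludes faults fixed in the detector.

Report steady sources, probable artifacts and unresolved spots separately, along with slice thickness and the number per unit area in several identically prepared controls. Simple blank subtraction is unreliable because porosity varies between slices. Where neither timing nor independent confirmation is available, set a count rate threshold above the brightest control spots and state that weaker particles go uncounted and bright artifacts may still pass.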